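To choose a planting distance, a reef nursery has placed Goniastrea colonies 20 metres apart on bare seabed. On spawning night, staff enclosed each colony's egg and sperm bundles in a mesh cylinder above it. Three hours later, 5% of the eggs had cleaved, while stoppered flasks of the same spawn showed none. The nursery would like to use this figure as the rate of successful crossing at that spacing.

The eggs were enclosed with their parent's sperm, in a genus known to self. Cleavage therefore sums selfing and crossing. Subtraction assumes the flasks capture all selfing, yet it can be patchy or hours late. Recount at six hours, since that timing is poorly established.

Only inheritance separates the two terms. Genotype parents and larvae, allowing each mother to be the father, and find the fraction p with genuine non-maternal alleles. Crossing equals 5% × p. Until p is measured, crossing at this spacing could be anything from zero to 5%.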